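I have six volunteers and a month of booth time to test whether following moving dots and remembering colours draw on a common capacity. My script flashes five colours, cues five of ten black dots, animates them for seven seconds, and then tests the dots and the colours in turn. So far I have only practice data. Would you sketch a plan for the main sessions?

A quick run of that script could tell you that tracking costs nothing when it actually competes with memory. The colours must wait out the entire dot task, so volunteers can favour the dots and let memory take the loss. Equalising difficulty and testing dots first will not cure this.

Rebuild the trial first. Give colours and target rings a joint 1.2-second presentation, then leave white, stationary discs on screen during motion. Finish with the dot probe and colour probe together. Reveal the single, randomly assigned question only once both are showing.

Next, set each volunteer's speed and colour count for 70% correct, using about 50 broad and 50 near-threshold trials per task.

Then gather around 250 responses per task and load, with matching displays throughout. Fit individual logistic regressions with task, load and their interaction, taking each cost as the single-minus-dual difference in log odds.

Check ceilings and individual agreement, because this design has limited validation. Report any mutual cost as interference that could involve encoding as well as storage.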